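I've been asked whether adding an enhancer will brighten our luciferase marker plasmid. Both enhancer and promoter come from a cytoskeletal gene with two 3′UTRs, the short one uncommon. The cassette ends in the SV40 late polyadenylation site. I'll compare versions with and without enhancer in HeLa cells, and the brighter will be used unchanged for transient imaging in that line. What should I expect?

This pairs natural control elements with a foreign part that works at nearly full efficiency, an arrangement that hides any benefit to the step that part performs. The enhancer might improve cleavage at its gene's weak proximal site, and SV40 would keep me from seeing it.

But that misleads only if I carry the result over to something with a different 3′ end. The plasmid I'm testing is the very one we'll use. A benefit that disappears with SV40 in the assay will be equally absent during imaging.

I expect more light if the enhancer raises transcription, and otherwise about the same or less. Either answers the question. I'll run the ordinary equimolar, normalized comparison and keep the enhancer only if it reproducibly brightens the marker.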